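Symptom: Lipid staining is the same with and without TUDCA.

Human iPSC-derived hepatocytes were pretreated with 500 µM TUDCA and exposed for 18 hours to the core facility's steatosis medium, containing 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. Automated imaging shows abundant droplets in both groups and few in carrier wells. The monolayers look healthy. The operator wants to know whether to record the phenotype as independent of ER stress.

Likely cause: The palmitate load may be concealing rescue. TUDCA can work at 0–50 µM palmitate, become marginal around 100 µM and show no effect at 200 µM. In such rich medium, even cancelling thapsigargin's whole contribution may remove less than half the staining. Why rescue disappears altogether is unresolved.

Corrective action: Withhold the conclusion and repeat over a range of loads.

1. Make media with 0, 50, 100 and 200 µM palmitate. Retain 25 µM oleate so that there is enough lipid to rescue.
2. Split each medium four ways: no drug, 500 µM TUDCA, 1 µM thapsigargin, and both. Always apply TUDCA first.
3. Include carrier and each drug alone without fatty acids. Triplicates of all 19 groups occupy 57 wells.
4. Quantify lipid per cell in the no-drug (F), thapsigargin (S) and two-drug (R) wells at each load.
5. Report (S − F)/S as the proportion due to the stressor and (S − R)/(S − F) as the fraction of it reversed. A small S − F makes the second figure unstable.
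6. Base the main comparison on 0 and 50 µM. Repeat independently at the lowest load giving a clear excess of S over F.

If lipid still does not fall: Assay CHOP and spliced XBP1 at roughly 4 hours, before the transcripts wane. Without a reduction by TUDCA, stress relief has not been shown and the question remains open. Verify that the assay detects lipid lowering by giving 20 µM obeticholic acid 24 hours before the full medium. This FXR agonist can remain effective at high load.

If lipid falls: Exclude cell loss using nuclear counts, and look for a similar fall without thapsigargin. Rescue supports a role for ER stress at the responsive loads, but TUDCA is not specific.

Limits: These concentration boundaries are not established across donors, doses or exposure times. Redetermine them after changing cells or albumin ratio.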